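To measure a drug in rat retina, one must peel the retina from the pigmented layer behind it. Fresh dissection looks safest, but carries over drug-rich pigment. Brief formalin treatment firms the layers so that they part cleanly, and pigmented eyes lose surprisingly little drug, for reasons not established. Albino eyes lose more.

I have also been reading about sequencing rare bacteria in milk, where host cells are burst and their DNA digested. Ethanol storage ought to expose bacterial DNA to the same digestion, yet enough can remain for sensitive detection. Nobody knows why. In both cases, an untested fear of losing the signal would cost me the better method.

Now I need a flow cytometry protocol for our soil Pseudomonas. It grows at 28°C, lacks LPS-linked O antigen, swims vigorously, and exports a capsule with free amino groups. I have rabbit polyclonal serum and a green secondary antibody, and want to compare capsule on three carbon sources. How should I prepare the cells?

My instinct is to exclude a treatment, fixation, purely because it might spoil what I detect. But detection needs only some small feature to last. My epitopes correspond to the drug and the bacterial DNA, and live staining to fresh dissection, the cautious choice with its own error. That error would run the other way here: loose capsule could wash off, and I might blame the carbon source.

In a deep-rough strain with an amino-bearing capsule, live staining can be weak and erratic, whereas polyclonal binding survives formalin, which probably cross-links the polymer in place. For my organism this is only a suspicion, so I will split three cultures and stain half of each live. The other halves get one gentle spin, no wash, and a night in PBS with 0.5% formalin at room temperature. Both arms need preimmune serum and polymer-negative cells. I will adopt fixing first if the signal becomes stronger and steadier while those controls stay negative.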